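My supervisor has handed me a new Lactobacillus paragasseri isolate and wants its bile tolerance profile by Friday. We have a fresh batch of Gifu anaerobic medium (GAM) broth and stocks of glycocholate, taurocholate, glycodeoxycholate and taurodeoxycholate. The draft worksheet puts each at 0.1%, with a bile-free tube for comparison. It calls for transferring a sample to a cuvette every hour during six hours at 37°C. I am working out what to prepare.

Serial OD600 values mean something only while the culture is fluid enough to sample evenly. GAM with 0.1% glycodeoxycholate can turn solid as the hours pass, so I will prepare that one at 0.05%, which should last the run. Taurodeoxycholate is fine at 0.1% despite its shared deoxycholate core, as are both cholate conjugates.

Support for that limit is slim, so tomorrow I will tilt and pipette trial tubes, sterile and inoculated, hourly for six hours. Any thickening means discarding those readings and retesting with less bile salt.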